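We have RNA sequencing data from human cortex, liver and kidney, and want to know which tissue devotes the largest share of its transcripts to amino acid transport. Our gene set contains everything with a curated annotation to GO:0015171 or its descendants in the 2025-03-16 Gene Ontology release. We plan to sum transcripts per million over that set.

Such sets arise from two claims: a gene has a function, and that function is_a kind of transport. Evidence codes support only the first, so one wrong link admits correctly annotated nontransporters. This release places glutamate-gated ion channels (GO:0004970) under GO:0015171, although they conduct inorganic ions. Their transcripts would inflate your cortex total.

It follows that each contributing term's definition must itself imply amino acid transport. Read them all, then compute:

Allowed terms = root and descendants − faulty terms and their descendants.

Sum only genes directly annotated to an allowed term.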